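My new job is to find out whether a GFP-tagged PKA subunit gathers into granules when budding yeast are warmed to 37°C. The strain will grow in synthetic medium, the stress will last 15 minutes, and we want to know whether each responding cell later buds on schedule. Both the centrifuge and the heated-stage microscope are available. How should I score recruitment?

Mild stress gives me pause, because its assemblies may be flimsy, and extracting a flimsy thing can destroy the evidence that it existed. Native fractionation can miss this sort of recruitment even while Pab1 pellets, probably because the contacts fail once cells are broken. Pelleting would therefore call for a crosslinked sample alongside.

That loss needs an extraction, though. Since I must follow individual cells until they bud, they will stay alive and whole, and their foci will never meet lysis buffer.

Ordinary live imaging will do, with no formaldehyde. I will immobilise cells in medium, take z-stacks before and during warming, count foci with one threshold throughout, and then track budding. An unheated chamber, imaged identically, will provide the baseline.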